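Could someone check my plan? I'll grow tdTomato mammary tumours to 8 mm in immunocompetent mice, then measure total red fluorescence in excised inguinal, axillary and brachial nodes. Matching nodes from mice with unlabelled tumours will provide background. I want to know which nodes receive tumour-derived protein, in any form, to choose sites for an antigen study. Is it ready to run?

Best answer. You are measuring a label that can travel without the cells that made it. That causes trouble whenever its presence is taken to mean that those cells have arrived.

In mice like yours, tdTomato collects on CD45-negative follicular dendritic cells even in nodes free of cancer. Someone scoring metastasis would have to identify those networks with CD21/35 and IgD and exclude them.

Your question, though, concerns the arrival of protein. Reporter on a follicular network, in a macrophage or in a metastatic cell all came from the tumour, so each is a true positive. Removing the network signal would discard part of your answer.

Go ahead with your size-matched tumours. Keep exposure constant, subtract background, and report nodes above it as having received tumour-derived protein.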